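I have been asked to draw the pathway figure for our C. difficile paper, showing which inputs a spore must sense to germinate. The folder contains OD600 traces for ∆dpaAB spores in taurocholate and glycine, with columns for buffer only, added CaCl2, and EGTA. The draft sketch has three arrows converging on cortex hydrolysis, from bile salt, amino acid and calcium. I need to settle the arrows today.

The buffer-only column decides the calcium arrow. If those spores germinate, I should draw that signal as optional. EGTA cannot decide it, because it also takes away the low-micromolar calcium that germination seems to need, probably as a cofactor.

That role would get its own dashed arrow and needs its own evidence. I'll request 0–50 µM EGTA, pick the lowest dose that mostly stops germination, and compare nothing added, EGTA, equimolar CaCl2, and both. I'll draw it only if that calcium restores some germination while giving no boost alone.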